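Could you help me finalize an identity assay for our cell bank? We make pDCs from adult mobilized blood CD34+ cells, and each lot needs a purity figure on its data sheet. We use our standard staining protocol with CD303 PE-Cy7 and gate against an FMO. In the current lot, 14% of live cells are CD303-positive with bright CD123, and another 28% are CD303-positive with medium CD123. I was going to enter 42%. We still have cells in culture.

Hold that figure until you have restained with human IgG and a commercial Fc blocker together. In CD34-derived cultures, CD123-medium cells can pick up CD303 antibody nonspecifically. If yours do, 42% overstates purity by (14 + 28)/14, or threefold.

Your FMO cannot show binding by an antibody it does not contain. An ordinary Fc block may leave the signal untouched, and changing dyes or buying an Fc-engineered antibody is no guarantee either.

1. Prepare six aliquots: unblocked, your current block, purified human IgG, TruStain FcX, IgG with FcX, and IgG with monocyte blocker. The last addresses binding of cyanine tandems such as PE-Cy7.
2. Use 2.5 µL per blocker in a final 50 µL, and titrate the IgG because stocks differ. Leave for 15 minutes at room temperature, then add antibodies without washing.
3. Gate live, lineage-negative, CD11c-negative events. Record CD303 intensity and percent positive for bright and medium cells separately.
4. Adopt the condition that lowers the medium cells' signal most while leaving the bright cells' signal intact.
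5. If the medium signal collapses, list those cells as CD123-intermediate CD303-negative. If it holds, sort the subsets and compare CLEC4C mRNA with that in double-negative cells before believing it. For lots you cannot restain, mark it unverified and possibly nonspecific.
6. Calculate purity as CD123-high cells retaining CD303 divided by live cells. Multiply by the viable count for yield.

For functional support, prime with IFN-β and IFN-γ for 24 hours, stimulate with CpG-A for 5–12 hours, and stain intracellular IFN-α. Expect a minority of bright cells to respond, and hardly any medium ones. Measure purity on unstimulated cells, since activation can lower CD123.

This advice rests on limited cord blood work, and CD64 is only the probable cause. Confirm the blocking choice on several of your adult donors before fixing the procedure.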